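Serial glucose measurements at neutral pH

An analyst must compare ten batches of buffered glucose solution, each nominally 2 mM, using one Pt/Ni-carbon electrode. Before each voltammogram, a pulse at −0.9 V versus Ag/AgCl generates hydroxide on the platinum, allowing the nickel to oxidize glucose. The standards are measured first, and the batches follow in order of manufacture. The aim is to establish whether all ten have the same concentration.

A hurried analysis would report the later batches as too dilute, because the electrode loses sensitivity with use. After every scan, including those of standards, hold −0.2 V for 60 s in the same unstirred solution, and then replace it. This probably releases gluconate from oxidized nickel. Holds at 0 to +0.2 V aggravate the loss, and the −0.9 V pulse alone does not prevent it. Because these settings are provisional, repeat the highest standard on separate electrodes with nearby potentials and with no hold, and choose the smallest drift in raw current.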